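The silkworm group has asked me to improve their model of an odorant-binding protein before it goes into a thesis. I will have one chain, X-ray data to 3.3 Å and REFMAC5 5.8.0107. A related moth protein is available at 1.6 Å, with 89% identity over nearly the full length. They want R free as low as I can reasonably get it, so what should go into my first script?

My instinct is to include riding hydrogens, since they add no refined parameters. But for single-chain proteins worse than 3 Å in REFMAC5, they usually raise R free by about half a percentage point. Tuning the X-ray weight myself would usually do slightly worse than automatic weighting, too. The sequence that most often comes out best uses homologue restraints first and jelly-body restraints afterwards. So I'll set MAKE HYDROGEN NO, leave weighting automatic, run 40 cycles with ProSMART restraints from the moth protein, then run 20 jelly-body cycles (RIDG DIST SIGM 0.01) without external restraints.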